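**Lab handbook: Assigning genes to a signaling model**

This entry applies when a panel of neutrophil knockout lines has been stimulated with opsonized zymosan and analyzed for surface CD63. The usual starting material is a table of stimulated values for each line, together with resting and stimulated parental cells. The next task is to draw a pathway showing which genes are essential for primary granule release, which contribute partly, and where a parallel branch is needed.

1. **Base each assignment on released myeloperoxidase (MPO).** CD63 travels on other vesicles too, and a line that secretes no MPO above baseline may retain around half its staining. You could therefore draw a bypass around an essential gene. The error differs between pathways, so even the order of effects is unsafe.

2. **Include resting and stimulated wells for every genotype.** Keep cell numbers and timing equal. Loss of kinase signaling can depress resting CD63, which a parental baseline misreads as a weaker response.

3. **Pilot the stimulus before the full panel.** MPO may rise just twofold, so use the pilot's scatter to choose the number of repeats.

4. **Chill and spin after stimulation.** Store supernatants at −80°C with protease inhibitors to preserve the cargo.

5. **Run an MPO ELISA.** Try dilutions of 1:30 to 1:50 and adjust to stay within the standard curve.

6. **Stain pellets without permeabilizing.** Include viability, a neutrophil marker and CD63, recording intensity and percent positive. Reject conditions that kill cells, because leakage mimics secretion.

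7. **Score each readout within each experiment.** With Δ meaning stimulated minus the same line's resting value, percent inhibition = 100 × (1 − Δknockout / Δparental). Order genes by mean MPO inhibition across at least three independent experiments, showing CD63 beside it. Differences within noise are ties.

8. **Report resting CD63 relative to parental cells, and each line's fold rise.** Low staining with a preserved rise may reflect altered resting traffic. Where baselines differ, stain permeabilized cells to check total CD63.

9. **Check zymosan uptake.** A gene needed for ingestion could otherwise be misplaced at the secretion step.

10. **Resolve disagreements in favor of cargo.** Confirm with elastase where possible. Evidence for the mismatch is sparse and supplies no conversion factor, so use CD63 alone for release only after verifying that it tracks cargo for these lines and this stimulus.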